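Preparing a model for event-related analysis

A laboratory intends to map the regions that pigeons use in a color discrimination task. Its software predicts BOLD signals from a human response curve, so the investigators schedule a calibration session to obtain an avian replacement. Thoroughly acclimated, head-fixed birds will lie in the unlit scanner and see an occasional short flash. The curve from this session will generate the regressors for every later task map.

The calibration birds, unlike the task birds, have nothing to stay awake for. Acclimated pigeons close their eyes and slumber, which should shrink the average and make its shape less certain. Every subsequent map inherits that error, and excluding drowsy trials may leave too little to fit.

Calibration should therefore be rewarded, even without a task. Under an approved protocol, remove water overnight and give it back after the session. Secure the implanted pedestal, leave the lower jaw mobile, and confirm drinking from a small well filled and drained by separate pumps. Supply roughly 0.2 ml for 1 s during each 2 s flash, followed by 28 s of darkness. Collect five runs of 30 trials. With firm fixation, head movement from drinking is negligible.

Monitor the jaw with a piezoelectric sensor, subtracting a neighboring reference to cancel scanner noise. A lapse calls for a check on sleep or satiety. Because swallowing and reward activate tissue well beyond the visual system, take the curve from the entopallium, a primary visual area.

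At 7T, acquire single-shot fast spin-echo images with a 2 s repetition time and an effective echo time of about 42 ms. Saturate the eyes and mask them before motion correction. Reserve the first run for localization, then detrend the rest and average trials as percent change from the preceding 2 s. Fit the flash boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g is the gamma density with shape α and rate β. Initialize α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, bounding the undershoot from pilot scans. Expect a peak near 5 s, then convolve the task events with the fitted h(t).

The curve describes light and water together, and isolating vision requires probes of each alone with eye monitoring. The case for water rests on experience, so compare each run's amplitude with its drinking record.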